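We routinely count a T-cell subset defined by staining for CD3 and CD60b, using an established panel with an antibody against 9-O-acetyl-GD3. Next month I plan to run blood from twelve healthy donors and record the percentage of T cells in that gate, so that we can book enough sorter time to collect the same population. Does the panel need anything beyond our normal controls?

Your normal controls are enough. Antibodies against 9-O-acetyl-GD3 also bind glycoproteins, including in T cells, which matters when staining is offered as evidence of the ganglioside itself. You are using an established marker to count and collect a population, and the same cells fall in the gate whether a lipid or a protein carries the epitope.

Gate on live, single CD3-positive cells, set the CD60b boundary with your usual negative control, and keep the clone and settings constant across donors. Report the percentage of CD60b-reactive T cells and book the sorter accordingly.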